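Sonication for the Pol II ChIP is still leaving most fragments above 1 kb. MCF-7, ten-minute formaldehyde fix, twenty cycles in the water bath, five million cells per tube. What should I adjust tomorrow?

My best bet is that the cells aren't lysing well enough, since fixed MCF-7 are tough. Tomorrow I'd isolate nuclei first and shear in a smaller volume with more SDS.

Give the cells ten minutes on ice in hypotonic buffer with 0.5% NP-40, dounce, and pellet the nuclei. Resuspend in 50 mM Tris pH 8, 10 mM EDTA and 0.5 to 1% SDS, at two to three million cells per 200 µl. Include protease inhibitors, plus phosphatase inhibitors for phospho-Pol II. Make sure the SDS hasn't precipitated before sonicating, and dilute it to 0.1% for the IP.

The next suspect is poor energy transfer. Use the manufacturer's recommended tubes, check the water level, and keep the bath at 4 °C without floating ice. On a Bioruptor, run high power, 30 seconds on and 30 off, with a quick vortex and spin every five cycles. Take 10 µl at 10, 20, 30 and 40 cycles, and choose the earliest point giving mostly 200 to 500 bp, because oversonication costs Pol II signal.

Before judging size, treat those aliquots with RNase A, reverse the crosslinks at 65 °C with 200 mM NaCl and proteinase K for at least four hours, and purify. Crosslinked chromatin runs misleadingly large, so if you've been skipping this, recheck your existing sample first.

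If fragments keep shrinking across the time course, you just need more cycles. If they stall above 1 kb and the bath works for other people, suspect overfixation. Ten minutes is normally fine with fresh 1% methanol-free formaldehyde at room temperature, but warm medium or slow handling adds crosslinks. Quench promptly with 125 mM glycine, wash cold, and fix a spare dish for five minutes as a comparison.

Should none of that work, use a probe sonicator, or digest the nuclei with titrated micrococcal nuclease before adding SDS and EDTA, then sonicate briefly to release the chromatin.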